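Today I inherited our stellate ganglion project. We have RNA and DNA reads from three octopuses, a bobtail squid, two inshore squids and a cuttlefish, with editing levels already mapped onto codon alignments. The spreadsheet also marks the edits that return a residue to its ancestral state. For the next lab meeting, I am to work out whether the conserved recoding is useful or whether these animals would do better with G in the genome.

I am tempted to drop the marked rows, but they tell me only that G once worked. Useful editing needs that too, and an unmarked site might prefer G today. All rows stay.

What I need is the number of substitutions owed if editing has no value of its own. Taking each descendant in turn, I will call ancestral editing and filter alignments without it, or I would lose the very sites that became G.

My counts are N recoding and S synonymous sites above 10% editing, plus Nw and Sw below 5%. Assuming weak sites prefer A and stronger mistakes are purged no less efficiently, NA = S × Nw/Sw is my ceiling for A preference. Using background nonsynonymous and synonymous A-to-G rates, I should see at least NA × RN + (N − NA) × RS substitutions. I will simulate how often chance gives my count or fewer. A deficit would speak only for the set.

Other labs get opposing replacement patterns, and nobody knows why, so I must vary my species and my ancestral calling rule independently.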